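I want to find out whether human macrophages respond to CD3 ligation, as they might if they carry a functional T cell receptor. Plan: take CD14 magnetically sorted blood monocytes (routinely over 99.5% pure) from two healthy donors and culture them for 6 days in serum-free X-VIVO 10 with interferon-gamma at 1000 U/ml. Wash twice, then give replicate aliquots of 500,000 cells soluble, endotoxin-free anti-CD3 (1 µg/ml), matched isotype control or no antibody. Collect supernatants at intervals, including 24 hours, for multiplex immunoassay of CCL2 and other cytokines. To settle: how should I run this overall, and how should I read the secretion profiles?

Soluble anti-CD3 activates T cells when macrophage Fc receptors cluster it, so carryover deserves an estimate. At this purity, each aliquot holds at most roughly 2,500 contaminants, only some of them T cells, with no stimulus to expand during culture. They would contribute negligible CCL2, and are unlikely to drive a large rise indirectly without releasing their own cytokines.

Run it as planned, with triplicates at 0, 6 and 24 hours, and include IL-2 and interferon-gamma in the panel. Compare anti-CD3 with isotype within each donor. A clear CCL2 rise in both donors, without those T cell cytokines, supports a macrophage response to CD3 ligation, although it doesn't establish a complete T cell receptor.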